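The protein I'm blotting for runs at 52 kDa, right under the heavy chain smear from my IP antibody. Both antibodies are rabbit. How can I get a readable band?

Switch to a conformation-specific secondary, such as TrueBlot or VeriBlot, which recognizes your native primary but largely ignores the denatured IP antibody. Start at about 1:1,000, block in 5% milk, and boil samples for 5 to 10 minutes with fresh 50 to 100 mM DTT, since incompletely denatured IgG still shows up. A light-chain-specific anti-rabbit secondary also works well at 52 kDa, as it puts the background at 25 kDa.

If a smear remains, get less antibody onto the gel. Use 1 to 2 µg per IP and crosslink it to the beads with 20 mM DMP in 0.2 M borate, pH 9, for 30 minutes. Quench with ethanolamine and prewash briefly with 0.1 M glycine, pH 2.5, to remove uncoupled antibody. Elute without reducing agent, then add DTT once the beads are out. Check recovery, because crosslinking weakens some antibodies.

To try something today, elute in nonreducing sample buffer at 70°C for 10 minutes. Most IgG then stays near 150 kDa, which helps provided your protein isn't disulfide-linked to anything. For a blot you'll run often, conjugating HRP directly to the primary removes the secondary altogether.

Whichever you choose, run an input lane and a mock IP with antibody and beads but no lysate, so you can tell your band from leftover heavy chain.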